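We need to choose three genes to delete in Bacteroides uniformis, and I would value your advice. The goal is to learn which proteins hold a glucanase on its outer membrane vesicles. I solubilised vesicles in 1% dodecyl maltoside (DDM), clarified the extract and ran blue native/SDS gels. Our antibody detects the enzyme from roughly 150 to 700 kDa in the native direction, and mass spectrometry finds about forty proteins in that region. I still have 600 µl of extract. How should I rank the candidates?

The usual approach is to rank proteins by how closely they migrate with the enzyme, but a signal that broad overlaps unrelated proteins and can hide real partners. You could spend months deleting bystanders. The spread may come from dissolved vesicle lipid, which further spinning or desalting is unlikely to remove, so wash the extract and repeat the gel before choosing.

1. Hold back 200 µl as your reference, and keep all samples cold.
2. Add 3.6 ml of native sample buffer with 0.5% DDM to the remaining 400 µl.
3. Reduce it to 400 µl in a 100 kDa regenerated cellulose ultrafilter at around 3,000 × g, pausing often to mix gently. You can adjust the dilution and speed, but avoid smaller cutoffs, which concentrate the roughly 70 kDa detergent micelles.
4. To test whether a further wash helps, repeat the cycle on 200 µl using buffer with 0.1% DDM.
5. Requantify the protein. As you are about to load, bring Coomassie G-250 to a quarter of the detergent level, which is 0.5 µl of 5% stock for 20 µl in 0.5% DDM.
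6. Run matched amounts of reference, once-washed and twice-washed material. Use the mildest treatment that focuses the enzyme into a compact spot. This check matters because the evidence is qualitative, comes from one species and does not prove that lipid is responsible.
7. Blot the filtrates for escaped glucanase, and look for new, smaller assemblies that would suggest washing has broken the complex.
8. Identify the spots vertically aligned with the enzyme, and rank those genes first. Give alignment more weight than summed masses, because native size estimates are approximate. The deletions will then test these candidates.

If the signal stays diffuse or is too faint, fractionate fresh extract on a glycerol gradient with detergent throughout, and rerun the fractions richest in glucanase before ordering primers.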